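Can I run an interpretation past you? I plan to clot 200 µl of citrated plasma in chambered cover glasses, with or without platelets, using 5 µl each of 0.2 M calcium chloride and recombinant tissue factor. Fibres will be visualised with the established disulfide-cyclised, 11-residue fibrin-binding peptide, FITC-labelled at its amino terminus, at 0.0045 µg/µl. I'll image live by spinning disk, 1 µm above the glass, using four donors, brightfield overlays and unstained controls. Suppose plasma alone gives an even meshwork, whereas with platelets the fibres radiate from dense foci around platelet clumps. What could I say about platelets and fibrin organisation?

I'll follow the fibrin from its formation to the image. Tissue factor and calcium generate thrombin, which converts fibrinogen into fibres. The added calcium comes to about 4.8 mM, which is modest for citrated plasma and could slow clotting, but both conditions receive the same amount and both form networks. Platelets then support local thrombin generation, bind fibrin and pull on it. Each of these actions could produce the foci, and each is a real platelet effect.

Next I wonder whether FITC could spoil the binding of such a short peptide, making it miss fibres or stain something else. This is an established probe, though, and the even meshwork in plasma alone shows that it labels fibres. At roughly 2–3 µM, it should mainly act as a tracer. Some dye sticking to platelets could brighten the centres, and unstained controls wouldn't exclude that, but it could hardly create long fibres radiating outwards. The brightfield overlays also locate the clumps independently of the dye.

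Finally, I ask what the image leaves out. A plane 1 µm above the glass favours platelets that have settled and adhered, and omits fibrin higher in the clot. The foci may therefore be more frequent or more flattened than in the interior. Glass alone cannot explain the pattern, because the platelet-free clot meets the same surface. A z-stack would show how far up it extends.

I would conclude that, under these conditions, platelets reorganise fibrin from an even meshwork into dense, platelet-centred foci with radiating fibres, as seen near the glass. That fits local fibrin formation and platelet traction, although these images alone wouldn't separate the two or show that more fibrin was made overall.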